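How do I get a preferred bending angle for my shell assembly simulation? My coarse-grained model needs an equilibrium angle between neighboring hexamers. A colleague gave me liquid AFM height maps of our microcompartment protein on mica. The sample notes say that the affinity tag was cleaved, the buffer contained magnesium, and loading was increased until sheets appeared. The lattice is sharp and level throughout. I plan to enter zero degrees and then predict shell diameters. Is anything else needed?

Those maps cannot justify zero. Untagged protein driven onto mica with magnesium and high loading can be flattened by adhesion, and your predicted diameters would inherit that error.

Ask for new images with the histidine tag and linker retained as a flexible tether. Your colleague should deposit 50–100 ng in MES at pH 6.5, where histidines carry more charge, without divalent cations or fixative. Allow up to an hour, and try pH 6.0 if nothing attaches.

Use isolated islands from single scans, which makes crowding an unlikely cause of bending. Heights slightly above the protein's thickness support tethering, while relief well below one thickness argues against stacking.

Calculate slope as arctan(rim rise / horizontal distance). This describes the whole patch, so convert it for your model. For a roughly spherical dish with rise h at distance r from its center, R = (r² + h²)/(2h). The neighbor angle is approximately the hexamer spacing divided by R, in radians.

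Simulate a range around that value. Evidence for tethering covers one family, and cells may differ, so request a second linker as a check.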